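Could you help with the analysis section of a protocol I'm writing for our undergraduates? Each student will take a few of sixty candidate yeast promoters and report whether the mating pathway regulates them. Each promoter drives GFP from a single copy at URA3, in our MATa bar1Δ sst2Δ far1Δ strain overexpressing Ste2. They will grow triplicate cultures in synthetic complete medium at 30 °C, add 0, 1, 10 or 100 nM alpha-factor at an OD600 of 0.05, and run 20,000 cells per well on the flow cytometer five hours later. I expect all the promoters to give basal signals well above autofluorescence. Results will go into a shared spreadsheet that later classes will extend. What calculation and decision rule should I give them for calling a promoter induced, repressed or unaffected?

The natural calculation is treated GFP divided by untreated GFP, which works if pheromone changes fluorescence only through the promoter under test.

The added peptide should largely persist without Bar1. Loss of Sst2 makes the cells very sensitive, so even 1 nM may saturate the response, and the rule should not demand a graded dose curve. Nutrient exhaustion is unlikely, since a typical 90 minute doubling time gives a final OD600 near 0.5. Autofluorescence is minor if basal signals are as expected.

Once made, however, GFP is stable and is lost mainly through growth and division. Arrested cells would enlarge and brighten with almost any promoter. Deleting FAR1 removes the usual G1 arrest, but it leaves signaling intact, and five hours of strong stimulation in so sensitized a strain could still alter growth, shape or protein synthesis. That risks shifting every reporter together, and neither triplicates nor 20,000 events would reveal the bias. Each student has too few promoters to recognize a shared shift, and the candidates cannot be assumed to be mostly unaffected. Every run should therefore include the same strain carrying a pathway-independent reporter, such as ACT1 promoter GFP, at all four doses.

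Students should take the median GFP of gated single cells and subtract autofluorescence. For each replicate and dose, they should calculate log2 of treated over untreated, then subtract the same quantity for the reference. The mean and 95% confidence interval come from the three cultures, and the spreadsheet holds both raw medians and corrected scores.

The call should be made at 100 nM, with lower doses reported as supporting evidence. A promoter is induced if its score is at least 1 and repressed if it is at most −1, with the interval excluding zero in either case. It is unaffected, meaning changed less than twofold, if the whole interval lies between −1 and 1, and otherwise it is inconclusive. This rule should be reliable for strong induction, though less sensitive to repression because existing GFP fades slowly.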